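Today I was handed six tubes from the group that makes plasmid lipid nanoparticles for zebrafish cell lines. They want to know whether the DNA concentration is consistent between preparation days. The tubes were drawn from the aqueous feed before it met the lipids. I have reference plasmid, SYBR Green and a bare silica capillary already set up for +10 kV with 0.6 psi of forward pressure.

Do I need to change the setup? Plasmid becomes troublesome at positive polarity when intact, stained DNA particles are present, because they arrive with the free DNA. That is when I would coat the capillary and reverse the voltage. These tubes were taken upstream of lipid mixing, so there are no particles to overlap with anything. I'll keep the current settings, dilute reference plasmid in the feed buffer, and stain standards and samples alike. Then I'll read concentrations from the DNA peak areas, correct for dilution and compare the days.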